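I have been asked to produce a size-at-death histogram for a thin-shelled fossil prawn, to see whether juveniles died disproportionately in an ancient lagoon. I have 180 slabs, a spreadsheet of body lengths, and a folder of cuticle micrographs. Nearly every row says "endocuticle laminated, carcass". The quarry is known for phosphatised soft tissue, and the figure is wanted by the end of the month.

The histogram depends on every entry being a death. A prawn sheds many skins while growing, so moults among these entries could create a peak of juvenile mortality that never happened.

That makes the carcass column my first job. It rests on the idea, taken from lobsters, that resorption before moulting destroys the inner lamination. Thin-shelled prawn moults can keep it, fine laminae included. The evidence is too limited to give an error rate, so I cannot apply a correction factor. I will reset those rows to indeterminate and return to the slabs.

First I need to establish, bed by bed, that comparable prawns routinely preserve muscle. I must include small ones, since an empty juvenile tells me little if juvenile muscle never survives.

Next I will search each body in visible light and under 365 nm ultraviolet, which should also reveal nearly transparent moults. Muscle and cuticle both glow. Wherever a body seems empty, I will therefore collect emission spectra at several spots of about a square millimetre through a 410 nm long-pass filter, divide each by its maximum, and compare them with known muscle and cuticle from this quarry. Muscle may add a broad band around 500–700 nm, but my local references decide.

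Then I will score disarticulation. Loss of the carapace from a connected sternum, limbs and pleon suggests moulting, whereas decay tends to loosen the carapace and then detach the whole cephalothorax. Exposed corpses lose carapaces too, so I need signs of calm water and quick covering by sediment or mats.

Anything with muscle becomes a carcass. A well-exposed body without the expected muscle becomes a moult, most securely with selective carapace loss. Everything else stays indeterminate, and each row gets its evidence.

I will plot only carcasses, reporting moults and unassigned specimens beside each size class. If muscle proves rare, I will explain that the collection may not support a mortality curve.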